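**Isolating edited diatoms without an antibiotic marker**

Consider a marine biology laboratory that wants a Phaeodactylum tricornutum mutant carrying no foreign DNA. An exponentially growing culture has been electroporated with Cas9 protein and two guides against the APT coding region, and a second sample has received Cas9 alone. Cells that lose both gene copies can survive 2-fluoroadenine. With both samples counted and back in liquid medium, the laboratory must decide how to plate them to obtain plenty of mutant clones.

The recommended medium is half-salinity L1 agar containing both 10 µM 2-fluoroadenine and 5 µg/ml adenine. The second ingredient often surprises beginners. It is harmful to wild-type cells, the mutants lack the enzyme that recycles it, and it might be expected to protect unedited cells from the drug. In practice, selection holds and considerably more knockouts grow. The reason has not been established.

Cells are first allowed roughly two days without selection so that their remaining APT protein can diminish. The full sample is then plated at several densities and incubated for a fortnight or longer. Colonies are purified by restreaking, and both alleles are genotyped.

Because direct comparisons are scarce, a laboratory adopting the recipe should share its first transformation equally between drug plates with and without adenine. Yield on each is the colony count times the fraction verified as edited, divided by the number of cells spread. The Cas9-only sample should produce no growth on either. Viability tests and routine wild-type cultures use unsupplemented medium.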